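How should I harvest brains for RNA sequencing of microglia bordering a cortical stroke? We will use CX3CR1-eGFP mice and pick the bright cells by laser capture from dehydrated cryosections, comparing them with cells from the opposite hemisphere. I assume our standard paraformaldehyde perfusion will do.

Your reads will come from a few hundred cells picked by fluorescence, so both signal and RNA must survive. Fixation typically harms RNA, and plain freezing often leaves cells dim. In unfixed, sucrose-treated cortex, these microglia remain identifiable after ethanol and xylene, with section RNA integrity (RIN) above 8.

Perfuse with RNase-free phosphate-buffered saline, then 20% sucrose. Soak overnight in 30% sucrose and freeze in −40 °C isopentane. Check fully dehydrated, dried sections from one lesioned brain, and proceed unfixed if cells are clear and RIN reaches about 8.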